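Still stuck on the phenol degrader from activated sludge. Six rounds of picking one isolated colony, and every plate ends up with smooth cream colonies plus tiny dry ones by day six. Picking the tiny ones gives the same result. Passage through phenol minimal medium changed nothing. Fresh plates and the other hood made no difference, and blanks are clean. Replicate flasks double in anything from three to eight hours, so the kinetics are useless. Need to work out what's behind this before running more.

Treat it as a suspected mixture. Two organisms can stick together and found one isolated colony, so six restreaks can't distinguish that from one strain switching form.

Vortex single colonies at maximum speed for five minutes in buffer with sodium deoxycholate. This can separate nodule bacteria but may not suit yours, especially Gram-positives. Try a dilute series against plain buffer and choose a level both types survive, since killing one mimics purification. Alternatively, vortex with glass beads in 0.05% Tween 80 and pass through a 5 µm filter. Dilution plate on R2A, wait ten days before picking, and see whether each type breeds true.

Sequence 16S and do a Gram stain on three colonies of each type, checking the traces for double peaks.

- Different or mixed reads suggest two organisms. Once separated, test each on phenol, since shifting proportions could explain your kinetics.
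- Identical, clean reads point to phase variation if BOX-PCR fingerprints also match and well-dispersed cells still give both forms. More streaking won't help, so freeze one batch of single-use inocula and record the proportion of each form in every run.
- If the tiny colonies are a different organism and only thrive beside cream ones, suspect cross-feeding. Try pyruvate or filtered spent medium, or treat the pair as a defined consortium.

If the results are ambiguous, shotgun sequence both types.

The scattered doubling times may partly be an OD artefact, because dry forms often clump and stick to glass. Check for flocs and wall rings, then start baffled flasks from one phenol-adapted preculture at OD 0.02. Use about 100 to 200 mg/L phenol to limit inhibition, and follow its loss by HPLC or the 4-aminoantipyrine assay. If clumping persists, harvest whole flasks for total protein. Get three flasks to agree before restarting the full series.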